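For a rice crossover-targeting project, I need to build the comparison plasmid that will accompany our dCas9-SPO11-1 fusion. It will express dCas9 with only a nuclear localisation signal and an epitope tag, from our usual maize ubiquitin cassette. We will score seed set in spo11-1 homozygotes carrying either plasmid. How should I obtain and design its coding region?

Best answer. The convenient choice is one continuous reading frame, which raises the question of whether anything is lost that way. When a gene is normally spliced, an uninterrupted copy may lack isoforms or expression signals. That is a possible reason why SPO11-1 cDNA fusions can fail in rice, and why the genomic sequence is preferred for your other plasmid. Reports conflict, so the rescue test you plan is the right check on it, just as mixed parental pollen would be on false recombinants in later typing.

Such a loss requires native introns, however. Cas9 is bacterial and has none, and this plasmid contains no SPO11-1.

Use the ordinary continuous dCas9 sequence, copied from your fusion so that codons and tags match. Add a stop codon, clone it into the same cassette, verify the sequence and transform.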